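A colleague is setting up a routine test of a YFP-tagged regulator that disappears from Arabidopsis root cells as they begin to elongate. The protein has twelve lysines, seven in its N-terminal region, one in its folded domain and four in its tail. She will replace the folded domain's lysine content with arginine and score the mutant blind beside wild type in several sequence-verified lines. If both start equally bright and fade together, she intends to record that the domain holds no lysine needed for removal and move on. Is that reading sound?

Yes, her reading is sound. The worry with a domain-wide mutant arises when it carries many substitutions at once. In histone H1.1-RFP in Arabidopsis female spore mother cells, a large block of lysine-to-arginine changes in the folded domain is depleted like wild type, although one of those changes alone makes the protein persist. A negative result from such a block leaves its individual lysines unresolved, and they have to be tested singly or in small sets.

Her folded domain contains one lysine, so her domain mutant is already a single-site mutant. Whatever causes a large block to hide an important site, it depends on the other substitutions in the block, and this construct has none. There is also no smaller group into which she could divide it. Comparing it blind with wild type in several lines asks directly whether that residue is required.

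She should run the experiment as planned. If the mutant fades with wild type, she should record the domain's lysine as dispensable for removal and turn to the N-terminal region and the tail.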